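# Testing polymerase exchange with a dead competitor

In purified SV40 leading-strand replication, free catalytically dead human Pol δ does not shorten synthesis by pre-assembled, washed replisomes. It replaces the working polymerase only after that enzyme dissociates. Uninterrupted single-molecule runs instead measure longer with either dead or active competitor than with none, although the gain is hard to size because unchallenged runs approach the roughly 0.2 kb resolution. In bulk, synthesis with dead competitor proceeds normally and then stops.

Do not infer exchange from the polymerase's lifetime alone. Pol δ–PCNA stays on DNA for seconds by itself but for minutes, including pauses, with the helicase, large T-antigen. A late gel endpoint also misleads, because dead enzyme blocks the further extension that free active enzyme would otherwise provide.

Extra polymerases may lengthen runs by binding and stabilizing the helicase, but this has not been shown, and fitting errors or unresolved pauses could contribute. Score uninterrupted runs separately from total length across pauses, which changes less. Dead Pol δ also somewhat lengthens unwinding by T-antigen alone, so include a helicase-only control.

A workable competitor is Pol δ with p125 substitutions D515V, D602A, D757A and E795A, which lacks polymerase and exonuclease activity. For single molecules, load 30 nM each of active Pol δ and ΔN-RFC with 200 nM PCNA, 10 mM magnesium acetate and 3 mM ATP for 5 minutes. Without magnesium or ATP, load 20 nM T-antigen for 10 minutes and wash with 15 chamber volumes. Keep 100 μM dATP and dGTP throughout. Start at 32°C by restoring magnesium and ATP with 30 nM competitor, 400 nM E. coli SSB and 100 μM dNTPs.

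In bulk, pre-assemble 1.5 nM forks at 37°C with 30 nM each of T-antigen, active Pol δ and ΔN-RFC, and 100 nM each of PCNA and RPA. Add 30 nM dead enzyme as synthesis starts.

To check your system, run gel time courses with no, active or titrated dead competitor. Dead enzyme added before assembly should inhibit; otherwise, verify the mutant. If shortening is immediate and dose-dependent, test displacement on washed complexes. If normal growth reaches a dose-independent plateau, suspect replacement. If products lengthen, test the helicase alone. Without this check, do not assume displacement.

This behavior is established for SV40 leading strands, but not for single-molecule doses above 30 nM, lagging strands or human CMG–Pol ε. A dead competitor remains a sound way to look for displacement, provided you compare it with matched active enzyme and a washed, competitor-free baseline. Conclude that displacement occurs only when dead enzyme stops synthesis earlier than the resident polymerase would have stopped on its own.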